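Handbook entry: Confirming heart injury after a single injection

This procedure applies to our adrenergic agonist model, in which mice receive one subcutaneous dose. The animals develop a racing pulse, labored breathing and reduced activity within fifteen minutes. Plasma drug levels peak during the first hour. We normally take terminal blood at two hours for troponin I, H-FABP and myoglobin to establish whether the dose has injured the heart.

Cardiac markers are high only during and shortly after leakage. When illness takes days, that window can pass unnoticed, which calls for samples at about 24 and 48 hours. These mice react within minutes, so the usual schedule applies.

1. Bleed at two hours, because rapid injury releases markers early.
2. Bleed vehicle controls identically, avoiding cardiac puncture, because it can release markers.
3. Prioritize troponin, because the others also come from skeletal muscle.
4. Check the timing once across one to three hours, because results vary among labs.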